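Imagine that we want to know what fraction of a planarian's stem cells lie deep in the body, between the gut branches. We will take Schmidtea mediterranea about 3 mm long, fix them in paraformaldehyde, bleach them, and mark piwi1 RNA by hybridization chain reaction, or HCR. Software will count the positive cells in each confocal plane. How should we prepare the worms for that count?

Your software will treat a poorly stained cell as an absent one, so a dim interior biases the fraction. In these small, bleached worms, the depigmentation solution DEEP-Clear S1 labels deep tissue more brightly and evenly than the customary proteinase K. Use it in place of the enzyme, for half an hour at 37°C. After hybridizing, wash at 23°C, which gives you about triple what the standard 37°C wash leaves. Above all, keep away from Scale S4 mountant, which erases the HCR signal. Mount in 80% glycerol, and then count.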